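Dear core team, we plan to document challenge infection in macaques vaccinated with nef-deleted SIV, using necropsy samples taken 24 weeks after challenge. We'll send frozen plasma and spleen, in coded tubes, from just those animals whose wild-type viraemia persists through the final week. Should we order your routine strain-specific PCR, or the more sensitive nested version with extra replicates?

A sample taken months after a trigger can miss a response that has since subsided. Pharmacologists meet this when a gene suppressed by a protein synthesis blocker catches up, probably through stress signalling and lost feedback, and appears never to have been inhibited.

In vaccinees, the equivalent is challenge virus being controlled until PCR turns negative. Such animals need lymph node T cell tests against challenge-only Nef peptides, plus wild-type Nef staining, and those with only these traces are reported as a separate group.

That error requires the virus to have dropped out of sight, however, and yours will still be circulating at the end. Order the routine PCR. We'll run vaccine-specific and challenge-specific reactions with our standard controls, and you can report confirmed challenge viraemia as overt superinfection, with no further assays.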